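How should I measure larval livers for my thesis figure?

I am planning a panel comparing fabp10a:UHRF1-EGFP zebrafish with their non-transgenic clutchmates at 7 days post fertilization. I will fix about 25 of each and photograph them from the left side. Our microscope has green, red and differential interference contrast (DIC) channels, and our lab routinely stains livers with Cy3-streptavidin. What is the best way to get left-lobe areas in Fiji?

Best answer: Most people would draw around the Cy3 signal in every fish, but that can make your transgenic livers look tiny or missing. By day 7 they can stop taking the stain, even though they still glow green and their clutchmates stain well. Discarding the blanks could cost you the entire transgenic group.

Streptavidin detects the tissue's own biotin. A blank could mean that the hepatocytes have lost specialised functions such as accumulating biotin, or that the reagent failed to reach them. I favour the first explanation, especially when clutchmates in the same tube are bright.

Draw your transgenic outlines on EGFP and your clutchmate outlines on Cy3. In day 5 transgenics those labels give much the same area. Stain both genotypes together on days 5 and 7, tally the blank livers, and compare each channel with the lobe's DIC boundary, since older, altered tissue may escape EGFP too and inflate a real deficit.

If neither channel fits the boundary, plot DIC areas for everyone. If your chosen outlines fit, plot those and name each group's label in the legend.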